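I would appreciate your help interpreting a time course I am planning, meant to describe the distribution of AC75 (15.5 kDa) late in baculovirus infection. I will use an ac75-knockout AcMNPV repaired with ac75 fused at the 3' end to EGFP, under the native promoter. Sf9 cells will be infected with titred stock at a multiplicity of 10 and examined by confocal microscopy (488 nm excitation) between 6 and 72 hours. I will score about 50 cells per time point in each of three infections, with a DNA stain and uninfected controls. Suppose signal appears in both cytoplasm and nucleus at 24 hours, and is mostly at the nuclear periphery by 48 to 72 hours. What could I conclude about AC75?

I picture a newly made AC75 molecule carrying about 27 kDa of EGFP, nearly twice its own mass. Could the tag be deciding where it goes? EGFP alone spreads through cytoplasm and nucleus and has no strong affinity for the nuclear margin. Late in infection, the virogenic stroma and occlusion bodies can exclude some soluble protein, but to explain mostly peripheral signal, that exclusion would have to be strong and the cytoplasm would have to be depleted too. That seems unlikely for a freely diffusing tag, and any cleaved EGFP would tend to blur the pattern.

Next I ask whether the molecule is still doing its job. AC75 is needed for budded virus production, and the fusion is the only copy here. If the repaired virus grows to a normal titre, the fusion is functional, and the native promoter makes gross overexpression unlikely. At roughly 42 kDa it could still pass slowly through nuclear pores, so I wouldn't infer active import from the 24-hour distribution.

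Then I consider the cell. At a multiplicity of 10, nearly all cells are infected together. By 48 hours the nucleus has swollen, the cytoplasm is a thin shell, and some cells are dying by 72 hours. That shell could resemble a nuclear rim, but confocal sections with the DNA stain should distinguish them in intact cells. A pattern already present at 48 hours is unlikely to be a product of terminal decay.

I would conclude that AC75, as reported by the fusion, occupies both compartments at 24 hours and becomes concentrated at the nuclear periphery later, consistent with the ring zone where occlusion-derived virions are enveloped. The images wouldn't distinguish membrane binding from accumulation just inside the envelope, or movement of existing protein from delivery of new protein, but the descriptive time course would stand.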